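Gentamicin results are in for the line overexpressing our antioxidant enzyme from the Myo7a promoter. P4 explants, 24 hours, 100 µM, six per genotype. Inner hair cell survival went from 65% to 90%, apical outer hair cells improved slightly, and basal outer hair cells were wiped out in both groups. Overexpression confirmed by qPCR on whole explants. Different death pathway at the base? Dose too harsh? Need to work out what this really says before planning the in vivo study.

My best bet is that the basal outer hair cells barely express the transgene. Myo7a has alternative start sites, and the standard promoter follows only the canonical isoform, which is strong in inner hair cells, weaker in apical outer hair cells and nearly absent from basal ones. That matches my protection pattern, and whole explant qPCR could be reporting inner hair cells almost entirely. So far I have evidence of inner hair cell protection, but possibly no test of the enzyme in basal outer hair cells.

Dose is the next suspect, and both could apply. Basal outer hair cells take up gentamicin readily and are the most vulnerable, so complete loss in both groups could hide a real benefit. I don't need to invoke a different death pathway yet.

First I'll stain untreated transgenic and littermate cochleas for the enzyme or its tag, or use transgene-specific RNAscope, comparing cell types in each turn at identical settings. Untreated tissue matters because survivors give a biased picture. I'll include both P4 and the age planned for the in vivo study.

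Alongside that, I'll run 0, 10, 25, 50 and 100 µM for 24 hours, looking for a dose that kills about half the control basal outer hair cells. I'll count blind at fixed positions, with the pup as n. A brief gentamicin-Texas Red exposure will check that the protected cells aren't simply taking up less drug.

If basal expression is missing, I need another driver, such as Atoh1-Cre or Gfi1-Cre with a Rosa26 CAG-lox-stop-lox allele, or neonatal AAV-PHP.B with a CAG promoter for a quicker test. Myo15-Cre could suit the in vivo study, but only starts around P4, so it is marginal for these explants. If expression is good and protection appears at lower doses, the challenge was too harsh. Only good expression without protection at moderate damage would justify pursuing another mechanism.

The in vivo study should wait for the staining, since the promoter's gradient is unlikely to even out with age. Aminoglycosides mainly kill basal outer hair cells there too, so this line could give a negative result even if the enzyme works.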